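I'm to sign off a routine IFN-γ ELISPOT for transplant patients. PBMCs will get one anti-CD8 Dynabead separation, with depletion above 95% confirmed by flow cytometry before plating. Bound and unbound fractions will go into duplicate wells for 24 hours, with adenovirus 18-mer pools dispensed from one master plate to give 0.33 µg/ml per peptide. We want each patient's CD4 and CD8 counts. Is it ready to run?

I needn't fret about poor depletion, since the flow check would catch it. What stops me is one stimulus strength serving two kinds of cell. When their dose responses differ, whichever is further from its optimum looks rarer than it is. This master plate suits CD4 cells, but CD8 responses to 18-mers decline below about 3 µg/ml and can vanish at 0.33. We could report missing CD8 immunity in patients who have it.

The separation can stay. Given enough peptide, bead-bound CD8 cells alone roughly equal CD4-depleted PBMCs, which halves the blood we need. Capturing CD4 cells instead would cut their counts about threefold, and so, for reasons unknown, would raising the dose everywhere, though both estimates rest on little evidence.

I'll ask for two master plates, giving 3.3 µg/ml per peptide for bound CD8 cells and 0.33 for the unbound CD4 fraction, and sign once we've titrated both in a few responders with matched DMSO.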